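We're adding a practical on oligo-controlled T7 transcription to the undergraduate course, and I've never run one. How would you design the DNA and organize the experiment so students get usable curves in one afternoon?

I'd have students switch on transcription of the Broccoli aptamer and follow its fluorescence with DFHBI-1T in a plate reader. It needs no labelled DNA and should give clear curves within an hour.

Use three oligos. The nontemplate strand carries a roughly 25-base docking site, the T7 promoter, two or three Gs and a published Broccoli sequence. The template strand covers everything except the docking site and the five upstream promoter bases. The activator fills that gap, completing the promoter. Keep the resulting nick at −12 on the template strand, since a nontemplate nick there tends to slow transcription. Order the long strands PAGE purified, and check in NUPACK that the docking site stays unpaired.

For 25 µL reactions, start with:

- Use 40 mM Tris at pH 7.9, 14 mM MgCl2, 2 mM spermidine, 5 mM DTT and 2 mM each NTP.
- Include 10 to 20 µM dye and 40 mM KCl, since Broccoli needs potassium.
- Add 100 nM gene and about 2 U/µL T7.

Give each pair eight wells: 0, 10, 25, 50, 100 and 200 nM activator, a scrambled activator, and a no-polymerase blank. Rates should rise and then level off near the gene concentration, which students can predict beforehand. Twelve pairs fill one plate.

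I'd run the session like this:

- Beforehand, anneal the gene strands 1:1 by cooling from 90 °C over an hour, and aliquot the reagents.
- Allow an hour for briefing and pipetting, keeping volumes at 5 µL or more.
- Start all wells with enzyme mix from a multichannel, then seal and spin the black plate.
- Read every minute for an hour at 37 °C, with excitation near 470 nm and emission near 505 nm.
- Spend the last hour plotting slopes against activator, skipping the initial warming and folding lag.

Rehearse with the same enzyme lot, set the gain then, and save the curves as backup data. Include one fully duplex template to separate reagent failure from switch failure. Without a reader, a blue transilluminator and timed phone photos give rough curves.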